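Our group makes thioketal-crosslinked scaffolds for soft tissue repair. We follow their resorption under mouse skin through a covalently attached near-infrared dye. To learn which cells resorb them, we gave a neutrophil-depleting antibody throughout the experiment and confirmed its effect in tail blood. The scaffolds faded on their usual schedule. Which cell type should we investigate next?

Thioketal links are cleaved by oxidants, so the few neutrophils that escape an antibody might sustain resorption. Keep them on your list, because reducing their numbers may leave ample oxidant.

Above all, compare scaffolds in gp91phox-deficient mice and sex- and background-matched controls. Express fluorescence relative to an early image, recording any plateau and the time to 50%. Next, follow scaffolds after irradiation and stem cell transplantation, collecting some while the signal is steady and others as it drops. A hydrolyzing control, such as oxidized alginate, should disappear equally fast in irradiated and healthy hosts.

To see what your antibody spared, count explant neutrophils with intracellular Ly6G staining, early and around the control half-life, and calculate depleted/control. Even a small fraction could suffice.

Persistence without the oxidase, together with resorption as neutrophils return, would implicate functional neutrophils. Both interventions also affect macrophages, so specificity needs neutrophil-restricted deletion or rescue. This reasoning rests on limited evidence from hyaluronic acid, so check in buffer with and without oxidant that oxidation dominates your scaffold's breakdown.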